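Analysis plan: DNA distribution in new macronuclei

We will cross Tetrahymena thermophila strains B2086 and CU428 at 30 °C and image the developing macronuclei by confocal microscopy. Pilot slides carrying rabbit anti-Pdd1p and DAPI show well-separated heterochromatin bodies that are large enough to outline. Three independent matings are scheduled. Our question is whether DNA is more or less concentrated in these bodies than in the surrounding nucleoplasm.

The conventional analysis would take DAPI brightness as DNA density, but here that probably gives the wrong direction of effect. Pdd1p bodies stain weakly with DAPI even though an anti-DNA antibody labels them strongly and germline-limited sequences accumulate within them. Their DNA is most likely concentrated but poor at binding the dye. Nobody has established why, so we will not assume that propidium iodide avoids the problem or attempt a numerical correction. Our primary readout will be anti-DNA immunofluorescence.

**Sampling.** We will fix cells 12, 13 and 14 hours after mixing and select nuclei with discrete foci, shifting the window if needed. The bodies are largely gone by 15–18 hours.

**Staining.** A mouse antibody recognizing double-stranded DNA regardless of sequence will be added to the pilot stains. We will vary its dilution and the permeabilization until body contrast stops changing, treating rim-only labeling as possible incomplete penetration.

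**Regions.** Bodies will be traced in single optical sections using only Pdd1p. Nuclear masks made from DAPI will have their holes filled, since thresholding can remove the very structures we want.

**Outcome.** For each label, we will use the same regions to calculate R = (body mean − background) / (nucleoplasm mean − background). Both ratios will be reported for each mating. We predict that antibody R will exceed 1 while DAPI R falls below it.

**Controls.** DNase must erase the antibody signal, and RNase must leave it intact. Slides lacking the anti-DNA primary will reveal bleed-through or cross-reaction from Pdd1p staining. Companion slides will undergo fluorescence in situ hybridization for a repeated eliminated element, followed by Pdd1p immunostaining.

**Interpretation.** Hybridization will locate that element without measuring total DNA or showing whether it has been excised. This assay rests on qualitative imaging and is not validated. Because accessibility and DNA conformation affect antibody binding, we will describe the results as relative staining.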